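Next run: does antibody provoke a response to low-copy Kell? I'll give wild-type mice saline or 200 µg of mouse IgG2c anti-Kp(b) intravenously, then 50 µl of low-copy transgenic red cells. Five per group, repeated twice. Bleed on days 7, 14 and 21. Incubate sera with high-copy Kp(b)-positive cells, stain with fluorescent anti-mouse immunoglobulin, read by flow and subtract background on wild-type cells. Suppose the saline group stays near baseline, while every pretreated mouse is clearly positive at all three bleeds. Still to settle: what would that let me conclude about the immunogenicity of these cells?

The assay detects any mouse immunoglobulin that binds Kp(b)-positive cells. The injected antibody is exactly such an immunoglobulin, and only the pretreated group receives it. Subtracting wild-type background leaves its signal intact, so the question is how much remains at each bleed.

A 200 µg dose distributed through a few millilitres gives roughly 50 to 100 µg/mL. With a half-life of about a week, roughly 5 to 15 µg/mL could remain on day 21. Even severalfold faster loss would leave enough to stain high-copy cells clearly at ordinary serum dilutions.

The transfused cells might absorb the antibody, but their capacity is too small. Roughly 500 million cells carrying an assumed few thousand copies each would bind less than 1 µg. Residual injected antibody is therefore expected to make every pretreated mouse positive at all three bleeds, even if none responds.

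The result would show that the cells alone elicit little detectable antibody under these conditions, but it would not establish that pretreatment makes them immunogenic. Real enhancement remains possible, and titres rising between bleeds would support it. To decide, add mice given antibody with no cells or with wild-type cells, and compare titrated sera against that decay curve. Recipient antibody can also be measured with IgM, IgG1, IgG2b and IgG3 reagents verified not to recognise the injected IgG2c, accepting that these will miss any IgG2c the recipients make.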